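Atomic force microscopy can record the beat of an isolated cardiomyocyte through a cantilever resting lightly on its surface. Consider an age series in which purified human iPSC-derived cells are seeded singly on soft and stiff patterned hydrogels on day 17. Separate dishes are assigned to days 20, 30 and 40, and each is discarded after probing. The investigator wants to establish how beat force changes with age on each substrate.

Maintain every dish in lactate purification medium until it is probed, omitting any glucose recovery step. The formulation is glucose-free RPMI 1640 with glutamine, B27 containing insulin, and 4 mM sodium DL-lactate. Introduce it around day 12 and exchange it every two days. For the first 24 hours on gels, include 5 µM Y-27632 and 5% KnockOut Serum Replacement.

Although each dish is measured only once, the oldest cells spend more than three weeks alone on a hydrogel. Conventional glucose feeding favors size and strength at day 20 but tends to bring weakening and earlier death thereafter, above all on stiff substrates. The resulting curve may be attributed to age or stiffness when the medium is partly responsible.

Losses remain substantial in lactate. Allow roughly threefold excess cells for the final soft dishes and more for stiff ones. Report survival with geometric mean force, since the disappearance of weak cells raises the average.

Reports from different laboratories conflict. Before committing to the series, verify the choice locally with both media, on both substrates, through day 40.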